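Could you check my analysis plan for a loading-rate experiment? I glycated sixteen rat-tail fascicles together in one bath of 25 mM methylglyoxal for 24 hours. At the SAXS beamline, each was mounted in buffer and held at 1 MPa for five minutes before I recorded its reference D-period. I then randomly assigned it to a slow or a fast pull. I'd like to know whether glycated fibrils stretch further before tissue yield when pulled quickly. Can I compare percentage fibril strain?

A quick strain comparison can mistake fibrils that started shorter for fibrils that reached a longer period. That happens when groups differ in a treatment that moves the reference, as with glycated versus untreated tendon. Strong methylglyoxal can take 1–2 nm off the starting period, much of a native fibril's extension to yield, and the comparison then belongs on absolute D and stiffness in MPa/nm.

Your fascicles, however, shared one bath and were assigned a speed after their references were recorded. Any shortening is common to both groups, and pulling rate cannot have affected it. Go ahead with percentage strain.

1. Calculate 100 × (D − D₀)/D₀ for every frame, using that fascicle's period at 1 MPa as D₀.
2. Find yield on each tissue stress–strain curve with the same 0.2% offset rule.
3. Read fibril strain at that point, checking that the reflection is still a single peak. Fit two Gaussians if it has split.
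4. Report the fast-minus-slow difference with a confidence interval.

That difference answers your question directly.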